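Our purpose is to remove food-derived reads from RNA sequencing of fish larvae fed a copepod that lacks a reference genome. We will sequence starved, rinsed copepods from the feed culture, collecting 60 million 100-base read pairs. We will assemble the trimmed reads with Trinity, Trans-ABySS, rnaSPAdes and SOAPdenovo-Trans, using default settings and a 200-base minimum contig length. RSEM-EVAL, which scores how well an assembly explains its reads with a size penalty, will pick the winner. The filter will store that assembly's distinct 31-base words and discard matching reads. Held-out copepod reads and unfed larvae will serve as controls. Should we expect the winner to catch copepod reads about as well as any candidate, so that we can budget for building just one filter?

RSEM-EVAL charges for assembly length, whereas a filter of distinct words stores repeated sequence at no extra cost. A redundant but more complete assembly could therefore lose despite making the better filter. Whether that matters depends on scale. Each assembled base costs roughly two bits, while an unexplained pair of 100-base reads costs about 400 bits as noise, most of which is recovered when a contig explains it. One percent of 60 million pairs is thus worth around 200 million bits, equivalent to 100 million assembled bases. Even a size difference that large would overturn only about a one-point advantage in reads explained.

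Explaining a read is also different from matching one word. However, a 100-base read aligned with two mismatches has 98 matching bases in at most three stretches, so one must reach 33 bases. Nearly all well-explained reads will therefore be caught. Fragmented rivals may catch extra reads overhanging contig ends, but these give an advantage only where the winner lacks the same sequence.

Rare transcripts are the likeliest omissions, especially with the 200-base cutoff. They contribute few reads each and are difficult for all four assemblers. Starvation and digestion may shift transcript abundances between the sequenced copepods and those in larval guts, but every candidate shares that limitation, and abundant structural and housekeeping transcripts should remain well represented.

Fish reads could also be discarded. With around 100 million stored words among roughly five billion billion possibilities, chance matches are negligible. Conserved or repetitive sequence can produce real matches with any candidate, and the unfed larvae will measure that loss, just as the held-out copepod reads will measure capture.

The winner is very likely to catch copepod reads about as well as any candidate, probably within a percentage point or two, because at this depth both the score and the capture rate depend mainly on how many reads the assembly represents. Budget for one filter and proceed as planned.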